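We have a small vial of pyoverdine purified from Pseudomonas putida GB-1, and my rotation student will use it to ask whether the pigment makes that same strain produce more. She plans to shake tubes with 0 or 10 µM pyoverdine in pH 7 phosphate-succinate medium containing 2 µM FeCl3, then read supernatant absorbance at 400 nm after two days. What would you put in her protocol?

Change her iron source. In this strain and medium, 2 µM FeCl3 induces pyoverdine synthesis by itself, while fresh 2 µM FeSO4 keeps it negligible. Her supplemented tubes would finish below the ferric control, so she would see repression and miss the stimulation. Against a ferrous control, just 1 µM added pyoverdine raises the final level to tens of micromolar.

Have her prepare triplicates at 0, 1 and 10 µM with each salt and subtract the added pigment from the final concentrations. She should judge induction against the unsupplemented tubes containing fresh 2 µM FeSO4.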